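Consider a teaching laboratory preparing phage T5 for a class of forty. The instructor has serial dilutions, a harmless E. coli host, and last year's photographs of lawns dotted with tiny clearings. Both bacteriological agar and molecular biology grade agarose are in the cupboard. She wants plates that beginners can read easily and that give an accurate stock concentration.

A phage is counted only if its plaque becomes visible, and that depends on the surrounding gel. Traditional overlays of 0.5–0.75% can miss well over half the recoverable plaques. Purity is no remedy, since dilute agarose can produce lower counts than equally dilute agar, with diameters halved or worse. The instructor should therefore begin with 3 g of ordinary agar per liter of broth. Because evidence across phages is sparse, she should compare this 0.3% overlay with 0.2% and 0.5% under otherwise identical conditions, accepting it once further softening stops raising the titer.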